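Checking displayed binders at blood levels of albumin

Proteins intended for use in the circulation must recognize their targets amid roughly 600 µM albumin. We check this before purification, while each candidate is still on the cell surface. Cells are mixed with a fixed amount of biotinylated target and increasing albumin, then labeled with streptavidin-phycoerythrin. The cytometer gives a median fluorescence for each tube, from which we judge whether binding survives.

1. Carry an unrelated binder of the same target, with no albumin affinity, through the entire series. Concentrated albumin may boost target-dependent staining, so unhindered binding can give an upward slope.
2. Keep non-binders to detect nonspecific staining. They miss this boost, so subtracting them cannot remove it.
3. Judge each candidate against the unrelated binder's curve. With flat negatives, a matching rise means binding is retained. A shortfall suggests competition, even if the candidate looks level.
4. Remeasure this baseline for each new target, because the effect has been little tested.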